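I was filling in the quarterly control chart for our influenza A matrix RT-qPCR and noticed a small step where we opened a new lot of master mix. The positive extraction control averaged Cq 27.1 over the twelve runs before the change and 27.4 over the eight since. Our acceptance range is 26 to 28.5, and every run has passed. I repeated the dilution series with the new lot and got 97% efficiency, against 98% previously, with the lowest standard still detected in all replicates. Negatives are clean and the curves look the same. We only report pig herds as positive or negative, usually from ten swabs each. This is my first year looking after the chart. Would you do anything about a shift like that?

No, I'd note the lot change on the chart and carry on. A shift of 0.3 cycles is ordinary between master mix lots, and is about the size of normal run to run variation for a control that also goes through extraction.

You've already done the checks that matter. Efficiencies of 97% and 98% are effectively identical, the lowest standard still comes up in every replicate, and the negatives are clean. Your control also remains near the middle of its range. Nothing there suggests a loss of sensitivity that would affect your herd results, so there's no reason to retest samples or alter the cutoff or acceptance limits.

For the record, add the date and both lot numbers, with something like: "Mean positive extraction control Cq moved from 27.1 (12 runs) to 27.4 (8 runs) with new master mix lot. Efficiency 97%, lowest standard detected in all replicates, negatives clean, all runs within limits. Lot accepted, no action required." File the dilution series with it, and an auditor will have what they need. If your chart flags a string of points on one side of the mean, this step may trigger that rule, and the same note explains it.

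As you keep the chart, expect small steps that level off whenever a reagent lot or control batch changes. What would make me investigate is a continuing upward drift, a jump of around a cycle or more, noticeably wider scatter or a failed run. In that case I'd start with a fresh control aliquot. Marking every lot change on the chart as it happens makes these patterns much quicker to read at the end of the quarter.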